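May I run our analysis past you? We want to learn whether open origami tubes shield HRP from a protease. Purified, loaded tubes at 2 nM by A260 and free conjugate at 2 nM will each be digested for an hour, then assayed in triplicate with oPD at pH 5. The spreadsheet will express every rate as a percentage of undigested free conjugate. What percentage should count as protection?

Start with your denominator. It makes the loose form of a catalyst the baseline for a housed form, whose concentration is really a tally of housings. Any difference in filling or in working speed is then present before treatment, yet gets credited to the treatment. If your tubes start at a fifth of the free rate, perfect protection will appear as 80% destruction. If they start above it, real damage could be hidden.

Either is possible. With oPD at pH 5, open tubes can be about five times less active per mole, even with four capture strands, and the gap can be wider with TMB. How much reflects empty tubes and how much slower enzyme is unknown. Other labs' constructs go the opposite way, with well-loaded closed cages capable of 9–10 times free turnover on ABTS at pH 7.5. Why they differ remains untested.

You therefore need your own starting ratio before choosing any threshold or dose. Compare undigested tubes, from 0.2 to 80 nM, with 2 nM free conjugate in the final assay mixture, using initial slopes from independent loadings. Include tubes lacking capture strands that have been through loading and purification, since stray enzyme could pass for unprotected cargo. Divide 2 nM by the per-mole activity ratio to set the tube concentration, so that a ratio of 0.2 calls for 10 nM. Then score each digested sample against its own undigested counterpart, and call it protection when the tubes reproducibly retain the larger fraction.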